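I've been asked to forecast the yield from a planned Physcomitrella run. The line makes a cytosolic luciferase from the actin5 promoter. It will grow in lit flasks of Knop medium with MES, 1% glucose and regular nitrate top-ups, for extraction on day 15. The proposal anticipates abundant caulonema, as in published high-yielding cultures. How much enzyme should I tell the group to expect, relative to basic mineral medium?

The obvious fear in a run this long is nitrogen starvation, but the top-ups should cover that.

What bothers me more is the argument from resemblance: productive cultures have a certain appearance, ours will have it, so ours will be productive. A treatment can affect shape and output separately. Copying the shape by another route guarantees nothing about output.

Our caulonema would be induced by glucose, whereas the treatment known to give both caulonema and high yield is auxin. I couldn't deduce what glucose does to product, and the mechanism remains unknown, but under these conditions it can cut product per gram more than tenfold while barely changing growth. So I should forecast a small fraction of the mineral-medium yield, allowing that the evidence rests on one line and protein.

I'll recommend removing the glucose. Swapping in 1% sucrose won't do, since that too can wipe out the product within three weeks. We should use Knop with microelements and 1 g/L MES at pH 5.5, and pursue the auxin benefit with auxin: triplicate flasks with and without 10 µM 1-naphthaleneacetic acid. I'll sample through day 15 and compare luciferase per gram multiplied by harvested fresh weight.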